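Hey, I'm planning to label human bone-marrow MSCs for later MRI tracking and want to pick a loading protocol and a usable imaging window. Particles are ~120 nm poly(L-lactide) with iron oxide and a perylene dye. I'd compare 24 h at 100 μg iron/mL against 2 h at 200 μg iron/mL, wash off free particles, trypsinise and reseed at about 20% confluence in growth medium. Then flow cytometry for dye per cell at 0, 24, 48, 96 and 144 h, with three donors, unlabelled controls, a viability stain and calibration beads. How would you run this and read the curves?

Follow one loaded cell. It is trypsinised, reattaches over a few hours, finds plenty of space and starts dividing, sharing its particles between daughters. From 20% confluence it has room for two or three doublings. At a rough doubling time of two to three days, dye per cell could fall four- to eightfold by 144 h without any particles leaving. That could dominate your curves, and a transplanted MSC, which often divides little, could hold its label much longer.

The starting point matters too. After 2 h, many particles may still be on the surface, whereas 24 h allows more to reach endosomes. Washing and trypsin remove only some, so an early drop could be shedding. Also, perylene reports dye, which can part company with iron as the polymer ages. That is probably a smaller effect over six days, but it needs an iron measurement.

I'd keep both loading protocols, count cells at every harvest, and add a confluent or low-serum arm with little division. Plot background-subtracted, bead-calibrated mean fluorescence both per cell and multiplied by cell number. Falling signal per cell with a steady total means dilution, while a falling total suggests export, dye loss or cell death. Expect the sparse cultures to fade fastest, especially from fast-growing donors.

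Choose the protocol on internalised iron and viability 24 h after washing, checking particle location by confocal microscopy. Then set the imaging window from iron per cell and MRI phantoms, using the arm whose growth best matches your intended application.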